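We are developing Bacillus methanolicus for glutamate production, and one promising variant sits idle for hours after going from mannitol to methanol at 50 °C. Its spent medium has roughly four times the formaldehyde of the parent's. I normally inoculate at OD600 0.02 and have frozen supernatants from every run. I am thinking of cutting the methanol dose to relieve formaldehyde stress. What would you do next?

Assay the cells' own formaldehyde and their viability before changing the dose. Your variant could be shedding carbon while staying normal inside, and no frozen supernatant can distinguish that from overflow.

1. Rerun variant and parent at OD600 0.2, since your usual inoculum leaves little biomass during a lag.
2. At least every two hours, plate for survivors and promptly centrifuge 5 mL. Draw off all the liquid for formaldehyde and formate assays.
3. Take up the pellet in a small, known volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl. Bead-beat five times for one minute, icing for two minutes after each, and spin out debris.
4. Mix 50 µL each of lysate and alkaline 34 mM Purpald. After 20 minutes, add a fixed volume of 33 mM sodium periodate and read against standards at 550 nm.
5. Multiply by resuspension volume over total cell volume.

Dying cells with more formaldehyde than the parent favor your stress explanation. Viable cells with normal pools, releasing formate too, point toward carbon loss. The evidence for these patterns is thin and comes from Methylobacterium, so check spike recovery and judge against your parent's whole time course.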